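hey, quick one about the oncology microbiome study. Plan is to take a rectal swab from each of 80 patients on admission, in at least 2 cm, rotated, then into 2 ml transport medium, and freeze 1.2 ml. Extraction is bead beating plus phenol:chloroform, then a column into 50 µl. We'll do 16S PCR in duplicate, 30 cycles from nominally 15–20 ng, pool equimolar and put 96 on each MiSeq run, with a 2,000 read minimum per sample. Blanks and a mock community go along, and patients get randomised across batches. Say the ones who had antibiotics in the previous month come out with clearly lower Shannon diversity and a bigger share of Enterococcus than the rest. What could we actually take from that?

The first thing to settle is whether the swabs could create this pattern. They collect variable amounts of material, and antibiotics may reduce it further, so weak libraries could cluster in the exposed group. To explain the result, many of those samples would need so few bacterial templates that most common taxa dropped out. That is unlikely with a properly inserted rectal swab and bead beating. Even 1 ng of bacterial DNA represents roughly 200,000 genomes, so falling well short of the nominal input still leaves plenty for 30 cycles. Equimolar pooling of 96 libraries should give roughly tens of thousands of reads each or more, and even 2,000 captures Shannon diversity and a large Enterococcus share reasonably well. A few failures are plausible, but they would appear as exclusions, while the blanks and mock community would expose contamination or serious extraction bias.

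The more relevant limit is that antibiotic exposure was not assigned at random. Recently treated patients may also have had more chemotherapy, hospital stays or infections, all of which can accompany a disturbed microbiome. These could account for part of the difference, although antibiotics are a strong and likely contributor, since many suppress gut anaerobes while sparing enterococci.

Sequencing also measures proportions. Enterococcus could gain share by multiplying, by persisting while its neighbours disappear, or both. Either is a real change in composition, but separating them requires an absolute measurement, ideally on weighed stool.

The result would support a real association: patients given antibiotics in the previous month arrive with less diverse rectal communities that are relatively richer in Enterococcus. That fits antibiotic disruption and can be reported from the design as planned. It would not by itself establish how much of the difference the drugs caused, or that the enterococci are more numerous, vancomycin-resistant or causing infection.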